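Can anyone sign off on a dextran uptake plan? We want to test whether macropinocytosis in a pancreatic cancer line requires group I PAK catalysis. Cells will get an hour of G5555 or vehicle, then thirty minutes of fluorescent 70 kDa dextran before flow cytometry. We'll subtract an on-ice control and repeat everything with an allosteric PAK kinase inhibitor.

Best answer: Most people would ask about dextran stuck to the surface, but your on-ice control covers that. I'd focus on the fact that both drugs stop a protein's chemistry without removing the protein. What remains can become a platform for unwanted signalling, and a second drug can reproduce the effect unless it also blocks the protein's recruitment.

Inhibited PAK appears to be such a platform for PI3K in fibroblasts. If that disorganises the ruffles in your cells, reduced uptake would exaggerate their dependence on catalysis. Cancer evidence is thin and labs disagree: PI3K co-inhibition can partly restore uptake, yet PAK inhibitors lower phospho-AKT in some lines, for unknown reasons.

So the plan needs a test for on-target gain of function. Check phospho-AKT over total AKT, cortactin rings and spreading at your dose and timing. Since a lower blot signal can hide local PIP3 patches, proceed regardless to vehicle, PAK inhibitor, LY294002 (start at 10 µM) and both, verifying that each target is suppressed.

Examine LY294002 alone first, because macropinocytosis often needs PI3K. If uptake survives, see whether the PAK inhibitor's effect shrinks on that background. If uptake collapses, rescue is uninformative, so deplete PAK1 and PAK2, with and without drug. A defect caused by inactive PAK should be absent with depletion alone, and depletion should blunt the drug's effect.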